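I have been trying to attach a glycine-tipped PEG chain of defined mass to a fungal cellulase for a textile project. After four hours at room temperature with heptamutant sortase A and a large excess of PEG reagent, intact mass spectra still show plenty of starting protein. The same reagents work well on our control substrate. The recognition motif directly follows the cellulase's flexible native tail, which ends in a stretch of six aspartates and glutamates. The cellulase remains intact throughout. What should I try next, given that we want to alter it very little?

Remake the construct with one glycine separating the acidic stretch from the motif, and keep the normal glycine after the motif. Your control suggests that the reagents are sound, so replacing them is unlikely to help. The junction is the better suspect, because flexibility does not prevent neighboring aspartates and glutamates from slowing sortase.

With that small change and plentiful partner, you can reasonably hope for around nine-tenths conversion over several hours. If turnaround later matters more than sequence, a glycine-serine spacer ten residues long may finish within about 30 minutes. This behavior is documented only narrowly, so run your old construct alongside the new one.

Keep both at room temperature with your intended PEG concentration, and sample twice an hour for four hours. In the deconvoluted spectra, first combine each species with its solvent adducts. Then express the PEGylated area as a share of the PEGylated, unmodified and hydrolyzed total. Stop when that share holds steady, and test the purified conjugate against native cellulase in your usual activity assay.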